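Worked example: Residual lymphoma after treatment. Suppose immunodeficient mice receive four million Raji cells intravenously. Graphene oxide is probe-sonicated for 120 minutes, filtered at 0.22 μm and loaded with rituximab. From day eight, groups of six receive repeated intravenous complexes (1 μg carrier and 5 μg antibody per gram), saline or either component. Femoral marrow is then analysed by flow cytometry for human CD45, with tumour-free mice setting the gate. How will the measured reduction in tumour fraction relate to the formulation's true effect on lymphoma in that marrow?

Human CD45 distinguishes Raji cells from mouse marrow, and tumour-free animals define the background. Because rituximab binds CD20, antibody coating the surviving cells will not hide them from this stain.

One might wonder whether the sheets would precipitate or lodge in the lungs before reaching the marrow. That is mainly a concern with micrometre-sized material and high doses. Two hours of sonication followed by 0.22 μm filtration leaves sheets of roughly a couple of hundred nanometres or less, far below a capillary diameter of about 5 μm. The protein coating also discourages aggregation, and the carrier dose is only about 20 μg per 20 g mouse. Moreover, any loss in delivery would reduce the real treatment effect, which the assay would then correctly report.

The reduction in human CD45-positive fraction relative to saline is therefore a fair estimate of the formulation's true effect on lymphoma in that marrow, within the variation of six mice per group. The single-component groups show whether the complex outperforms antibody or carrier alone.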